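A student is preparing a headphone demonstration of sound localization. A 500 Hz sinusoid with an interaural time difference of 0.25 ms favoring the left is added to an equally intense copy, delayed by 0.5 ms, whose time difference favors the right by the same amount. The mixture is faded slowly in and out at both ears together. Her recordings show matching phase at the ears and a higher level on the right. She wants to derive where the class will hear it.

With delay D and interaural difference T, arrivals are separated by D+T on the left and D−T on the right, around the same midpoint. Summing gives amplitudes 2cos(πf(D+T)) = 0.77 and 2cos(πf(D−T)) = 1.85. Both are positive, so the phases match.

For broadband noise, these values would mislead, because level differences would alternate across frequency while timing during within-band envelope rises favored the lead. A steady sinusoid, however, has one frequency and a flat envelope. The ordinary level comparison therefore applies: 20 log10(1.85/0.77) is about 8 dB, so she should predict the right side.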